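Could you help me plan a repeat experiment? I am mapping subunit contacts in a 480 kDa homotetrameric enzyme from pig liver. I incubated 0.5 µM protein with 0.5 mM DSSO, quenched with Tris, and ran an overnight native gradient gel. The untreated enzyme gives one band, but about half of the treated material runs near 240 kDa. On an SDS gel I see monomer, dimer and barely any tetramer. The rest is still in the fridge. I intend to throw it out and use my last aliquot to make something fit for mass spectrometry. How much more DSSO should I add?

Keep that tube, because your enzyme may still be a tetramer. A DSSO-treated complex can come apart during native electrophoresis while remaining assembled in solution. One untested explanation is that modified lysines weaken a contact that the reagent never bridges. The effect has been documented too narrowly to say how common it is, so check your own sample as follows.

1. Record the 240 kDa band as provisional.
2. Choose a size-exclusion chromatography (SEC) column that separates 240, 480 and 960 kDa. Run treated and untreated enzyme at similar concentrations in physiological buffer. This comparison decides the fate of the batch. Use the untreated peak as your reference, since shape affects elution. If even that sample dissociates on the column, use another solution measurement at 0.5 µM.
3. If the profiles match, collect the treated peak for digestion. It may split again on a native gel, which is no reason to reject it.
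4. If larger or smaller species appear, keep only well-resolved tetramer fractions. Start over only if too little can be recovered.
5. Run reducing and nonreducing SDS gels of both samples to distinguish DSSO links from disulfides. You need neither a strong tetramer band nor loss of monomer. If the dimers meet at a small or lysine-free surface, extra DSSO may never join them.
6. Digest the monomer and oligomer bands separately. Links in the reduced monomer lie within one subunit. Assign a link between subunits only when extracted ion intensities show that it is absent from the monomer, because searches often miss peptides that are present.
7. Map the links onto a structure if you have one. Most alpha carbon distances should be within about 26 Å. Longer ones suggest flexibility, model error or contaminating conformations, which matching elution cannot exclude. A contact that yields no links may still exist.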